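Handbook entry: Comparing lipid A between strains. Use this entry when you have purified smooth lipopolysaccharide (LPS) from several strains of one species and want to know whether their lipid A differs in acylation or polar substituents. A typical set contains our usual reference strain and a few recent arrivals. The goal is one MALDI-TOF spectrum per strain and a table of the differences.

1. **Verify cleavage for every new strain before committing its LPS.** Heat a small portion in 1% acetic acid and 1% SDS at 100°C for one hour, beside the reference. Conditions that suit several strains can fail on another, and spectra hide this because intact LPS is barely detected.
2. Silver-stain an SDS-PAGE gel carrying equal treated and untreated loads, plus untreated LPS diluted tenfold. A residual O-antigen ladder fainter than the dilution suggests at least roughly 90% cleavage.
3. If the ladder persists, raise both reagents to 2%, then 4% if needed, sampling hourly for four hours at each strength. Resistance is too poorly documented to predict the requirement.
4. Process each strain under the mildest conditions that clear its ladder, since excess hydrolysis damages lipid A.
5. After escalating, hydrolyze an independent preparation in 1 M acetic acid at 100°C for 1.5 to 4 hours. Matching spectra support the profile.
6. Check for lost phosphate (80 Da), aminoarabinose (131 Da) or acyl chains, and give the reference both standard and stronger treatments, because two acid methods can share artifacts. Record each strain's conditions.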